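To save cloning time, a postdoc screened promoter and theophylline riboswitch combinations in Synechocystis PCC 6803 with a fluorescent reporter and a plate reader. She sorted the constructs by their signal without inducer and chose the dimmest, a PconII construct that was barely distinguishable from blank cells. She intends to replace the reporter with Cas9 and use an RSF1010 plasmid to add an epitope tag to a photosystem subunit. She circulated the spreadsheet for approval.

The ranking covers only half of the requirement. A construct can be dim without inducer simply because it is dim in every condition. Cas9 must be quiet during transformation, but after induction it has to cut roughly twenty chromosome copies, and PconII designs tend to edit poorly. Low output does not guarantee tight control either, since riboswitch C is both weak and leaky.

She should proceed as follows.

1. Subtract the blank, normalize to cell density, and examine induced signal alongside uninduced signal and their ratio. Fluorescence can shortlist designs, but editing must decide between them.
2. Start with a strong promoter and a tight switch. Assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, keeping promoter and leader together. LacI and IPTG are unnecessary.
3. Add the guide and a donor with arms of about 350 bp.
4. Add PnrsB driving LVA-tagged MazF, because RSF1010 plasmids persist without selection. The tag limits premature toxicity, and the chromosome provides the nickel regulators.
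5. Select transformants without inducer, alongside a control lacking Cas9 expression.
6. Suspend three fresh colonies separately to an OD730 of 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline.
7. After 10–14 days, screen green, unbleached colonies for loss of the wild-type allele. Restreak mixed colonies on inducer.
8. Compare designs by yield, the fraction surviving induction multiplied by the fraction of survivors edited.
9. Cure on nickel and check colonies individually, expecting a quarter to three quarters to lose the plasmid.

Few transformants suggest leak, whereas little killing suggests weak cutting or escape mutations. Her first remedy should be a new guide. If the tag site fixes its position, she can try LVA-tagged Cas9 for an overly strong guide, or riboswitch E* with Ptrc carrying the BBa_J23104 −10 box for a weak one. These recommendations rest on few loci, so her own control plates matter.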